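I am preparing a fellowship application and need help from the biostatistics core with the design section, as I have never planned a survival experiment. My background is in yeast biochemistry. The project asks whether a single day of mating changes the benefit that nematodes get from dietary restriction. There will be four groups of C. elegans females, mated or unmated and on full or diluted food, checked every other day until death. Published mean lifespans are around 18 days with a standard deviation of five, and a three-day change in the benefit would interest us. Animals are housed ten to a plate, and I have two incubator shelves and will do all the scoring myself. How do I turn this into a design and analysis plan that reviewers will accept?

Present this as a two-by-two factorial experiment whose primary test is the mating-by-diet interaction, and plan on 270 animals per group, or 1,080 overall. Budget for only about 40% dying of old age, because virgin fog-2 females often rupture at the vulva, while even one day of mating can leave many dying from internal hatching. These losses vary between labs, so check yours in a pilot.

Detecting a three-day interaction with a standard deviation of five, 80% power and two-sided alpha of 0.05 requires about 88 deaths per group. A within-plate correlation of 0.05, with about four usable deaths per plate, raises that to about 105, and 60% losses bring it to roughly 270 animals. Run three independent, staggered blocks of 36 plates, nine per group. Randomize animals to treatments, balance groups across shelves, and code the plates.

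Name your female strain, such as fog-2, and isolate animals as L4 larvae to ensure virginity. Mate on full food for 24 hours, setting up extras for failed matings, confirm mating by progeny, then start the diets. Transfer all groups daily until laying ends. Follow all four pilot groups until death to check the food dilution, losses and workload.

Analyze with a mixed-effects parametric survival model containing mating, diet, their interaction and block, with plate as a random effect. Report the difference in dietary benefit in days, with a 95% confidence interval, alongside Kaplan-Meier curves.

Define death as no response to touch, and prespecify censoring for escape, internal hatching and vulval rupture. Record each separately, because mating and diet can change their frequency, and include a sensitivity analysis counting the last two as deaths. Bring the pilot data to the core to confirm power by simulation.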